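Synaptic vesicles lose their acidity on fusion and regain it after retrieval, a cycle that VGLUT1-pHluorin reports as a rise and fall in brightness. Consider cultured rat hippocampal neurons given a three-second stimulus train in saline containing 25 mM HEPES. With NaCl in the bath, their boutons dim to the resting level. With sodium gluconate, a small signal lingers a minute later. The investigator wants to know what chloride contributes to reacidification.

Vary both the substitute and the buffer before interpreting the lingering signal. Compare chloride, gluconate and methanesulfonate in 5 mM and again in 25 mM HEPES, fitting each recovery with a free plateau. Equal HEPES is an inadequate control because vesicles deprived of chloride become sensitive to the buffer they engulf. Expect the gluconate plateau to vanish with less HEPES or with methanesulfonate, while acidification, timed during a surface acid quench, stays slow. That persistent slowing is the effect attributable to chloride. Supporting evidence remains sparse, so confirm the pattern in each preparation.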